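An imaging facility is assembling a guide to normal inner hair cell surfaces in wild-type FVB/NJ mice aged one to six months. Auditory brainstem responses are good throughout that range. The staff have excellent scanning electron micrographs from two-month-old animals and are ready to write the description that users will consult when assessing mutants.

Illustrate each age separately, at matched cochlear positions. A mature, well-hearing ear can still change: in this strain, cuticular plates may be enlarged and slightly knobbed by around four months. Users shown only young surfaces could mistake this for pathological swelling. Because the observation comes from a single colony, confirm it locally before including it. Pair older surface images with transmission electron micrographs of radial sections, explaining that normal plates stay dense and homogeneous, while diseased plates may be discontinuous or shifted to the cell's edge.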